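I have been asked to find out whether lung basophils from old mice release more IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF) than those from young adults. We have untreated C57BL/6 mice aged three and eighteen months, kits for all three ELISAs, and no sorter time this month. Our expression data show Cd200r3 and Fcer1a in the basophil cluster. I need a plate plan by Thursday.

My biggest decision is the stimulus. The Cd200r3 signal makes the anti-CD200R3 antibody Ba13 tempting, but a transcript does not guarantee a response. In lung digests, Ba13 at 1 µg/mL can leave all three cytokines at baseline, for reasons nobody has established. I could wrongly call both age groups unresponsive. I will use the anti-FcεRIα antibody MAR-1, which induces all three in naive lung without enrichment, IL-3 priming or IgE loading.

Timing comes next. A next-day harvest would catch IL-4 and OSM, but background would be higher and the LIF increase would be gone. I will collect at 3 hours.

That gives me these steps:

1. I will perfuse and mince the lungs, then digest them for 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing them through an 18-gauge needle at 30 minutes.
2. After filtering at 70 µm and lysing red cells, I will plate one million cells per well of a 96-well plate in 200 µL DMEM with serum.
3. Each age group will get unstimulated wells, isotype wells and MAR-1 at 1 µg/mL.
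4. I will take supernatants for ELISA at 3 hours and treat IL-4 above isotype as activation.
5. By flow cytometry, I will count basophils and check for mast cells and eosinophils among the FcεRIα-positive cells. Otherwise, a change in cell composition could look like a change in function.

Neutrophils express OSM transcripts and MAR-1 binds some Fcγ receptors, so I will eventually need depletion or purification to name the source firmly.

The evidence on Ba13 is thin, and results differ between labs. Before using the old mice, I will run both antibodies on young lung, with separate 3-hour and 24-hour wells, to see whether this holds here.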